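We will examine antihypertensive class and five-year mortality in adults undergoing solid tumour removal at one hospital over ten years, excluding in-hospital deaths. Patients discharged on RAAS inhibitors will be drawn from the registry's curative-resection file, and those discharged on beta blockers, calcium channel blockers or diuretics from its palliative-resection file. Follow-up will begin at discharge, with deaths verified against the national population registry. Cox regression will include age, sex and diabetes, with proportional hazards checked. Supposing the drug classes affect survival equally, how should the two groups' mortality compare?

I start with what the outcome records, which is death from any cause after discharge. The national registry should capture that well, but over five years in these patients, deaths will largely reflect the cancer. So I need to know whether anything besides the prescription separates the groups.

The sampling does exactly that. Every RAAS inhibitor patient comes from the curative-resection file, and every comparator comes from the palliative-resection file. Palliative surgery generally means residual or metastatic disease, with much shorter survival. For this to be harmless, the two kinds of operation would need to carry nearly the same prognosis, which is implausible. As a rough estimate, depending on tumour mix, I would expect five-year mortality of 20 to 50% after curative resection and 80% or more after palliative resection. Excluding in-hospital deaths removes some of the sickest patients but will not close that gap.

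Could I treat this as the usual baseline imbalance of non-randomised prescribing and adjust it away? Age, sex and diabetes capture little of the difference in cancer prognosis. Adding metastasis or chemotherapy might shrink the association, but surgical intent itself coincides perfectly with drug group. There are no palliative RAAS patients and no curative comparators, so the model cannot separate the two effects. A satisfactory proportional hazards check would only tell me that the ratio is reasonably steady over time, whatever its cause.

Even with identical drug effects, then, I expect the RAAS inhibitor group to show much lower mortality, with an adjusted hazard ratio well below one, falsely suggesting protection. I would redraw the cohort to include all drug classes from both files and compare within surgical intent, or restrict everyone to curative resections, then adjust for tumour type, stage and comorbidity. Only then would I expect equal drug effects to give a hazard ratio near one.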